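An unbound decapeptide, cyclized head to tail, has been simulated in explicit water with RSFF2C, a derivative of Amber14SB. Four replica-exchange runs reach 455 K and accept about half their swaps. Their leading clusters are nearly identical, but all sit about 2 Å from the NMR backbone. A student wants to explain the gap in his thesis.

A quick verdict against the water model would mistake reproducibility for equilibrium.

1. Why might all four runs be wrong together? They face identical barriers, and coupled flips of adjacent ψ angles can remain rare at 455 K.
2. How should he check? He should look for two-way flips, then separately raise the ceiling, change the sampler and substitute Amber96 ψ terms. If extra heat alone shrinks the cluster at 300 K, trapping is implicated.
3. What gives a safer prediction? He should combine equal samples from different protocols and take the largest cluster, because spurious structures tend not to recur.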